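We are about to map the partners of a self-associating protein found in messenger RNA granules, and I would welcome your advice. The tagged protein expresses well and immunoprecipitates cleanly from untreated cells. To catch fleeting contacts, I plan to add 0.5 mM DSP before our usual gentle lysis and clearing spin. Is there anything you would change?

Start much lower, near 10 µM for 30 minutes at room temperature. At 0.5 mM, your bait could become crosslinked into networks that the spin removes, and a few halvings may not rescue it. Try 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, and run reducing blots of matched pellet and supernatant fractions. Keep the highest dose before the bait or a known partner shifts toward the pellet. This range is extrapolated from an FMRP fragment, so check that your chosen dose improves partner recovery over no DSP.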